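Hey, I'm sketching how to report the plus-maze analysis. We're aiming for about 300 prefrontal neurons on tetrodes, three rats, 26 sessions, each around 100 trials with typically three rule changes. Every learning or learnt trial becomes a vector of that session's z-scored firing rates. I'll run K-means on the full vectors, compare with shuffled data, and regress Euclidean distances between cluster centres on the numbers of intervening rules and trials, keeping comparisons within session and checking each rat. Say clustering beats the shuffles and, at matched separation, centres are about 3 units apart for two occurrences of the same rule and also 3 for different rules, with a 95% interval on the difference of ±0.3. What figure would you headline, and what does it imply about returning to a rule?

Reinstatement predicts that two occurrences of one rule lie closer together than different rules at the same separation. The informative quantity is therefore the difference between those distances. If a conclusion drawn from it proved wrong despite successful shuffles, the likely fault would be something making both distances alike regardless of rule.

One candidate is noise in the centres. About 300 neurons over 26 sessions gives roughly 12 per session, with around 25 trials per rule block. Independent noise would separate identical block means by roughly the square root of 2 × 12/25, or 1 unit. Since squared distances add, removing that reduces 3 only to about 2.8. K-means can inflate separation further because it chooses groups that lie apart, so 3 is not a pure effect size. However, beating the shuffles supports real structure, and strong reinstatement should put repeats in the same cluster. Cross-validated distances between the actual rule blocks would confirm this cheaply.

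Another candidate is that Euclidean distance ignores covariance, allowing shared fluctuations to outweigh a quiet direction that carries rule information. Reversing the result would require strong shared variation. Z-scoring already equalises the neurons' scales, cortical noise correlations are usually modest, and both comparisons use the same neurons at matched separation. A Mahalanobis distance would probably change the units more than the contrast.

The headline should be the adjusted difference between same-rule and different-rule distances: about 0 units, with a 95% interval of −0.3 to +0.3, against a separation of about 3. A plot of both distances at matched separation, showing each rat, would convey that any advantage for a repeated rule is at most roughly 10%. In these three rats, returning to a rule brings a population state about as distinct as that for a different rule, without detectable restoration of the earlier one. A small stable rule signal remains possible within that changing activity.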